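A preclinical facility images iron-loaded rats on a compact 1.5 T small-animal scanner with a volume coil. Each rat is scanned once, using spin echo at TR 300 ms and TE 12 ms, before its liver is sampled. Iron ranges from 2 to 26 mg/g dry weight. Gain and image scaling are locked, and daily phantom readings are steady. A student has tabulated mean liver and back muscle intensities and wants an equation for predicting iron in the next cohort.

**What would a hasty liver/muscle calibration get wrong?** It would assume that dividing always improves precision. Locked settings leave little scaling to cancel, while muscle brings its own scatter, especially at short TR and these iron levels.

**What should the student fit?** She should fit ln(iron) = a + b × S, where S is plain mean liver intensity. The curve holds only while the setup stays unchanged.

**How can she confirm that choice?** Evidence is thin and may not transfer to rats, so she should compare both measures on held-out animals, keeping muscle only if it lowers error.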